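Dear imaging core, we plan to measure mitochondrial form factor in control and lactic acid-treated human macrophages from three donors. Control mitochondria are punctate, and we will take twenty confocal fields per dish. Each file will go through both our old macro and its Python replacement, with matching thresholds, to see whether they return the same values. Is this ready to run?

Thanks for the outline. Your measurement reduces each object to its border, which causes trouble when different structures share a border and the score is used to choose between them. With dot-like mitochondria, both elongation and budding can lift form factor. That is probably why acid-treated macrophages can seem to undergo fusion while their mitochondria get smaller.

This may well happen in your dishes. However, you are asking only whether two programs agree on identical files. A budding mitochondrion presents the same pixels to both, and should receive the same score whatever produced it.

Please go ahead as planned. Match the objects between outputs, plot the difference for each pair against its mean, and adopt the replacement if counts agree and scores differ only by rounding.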